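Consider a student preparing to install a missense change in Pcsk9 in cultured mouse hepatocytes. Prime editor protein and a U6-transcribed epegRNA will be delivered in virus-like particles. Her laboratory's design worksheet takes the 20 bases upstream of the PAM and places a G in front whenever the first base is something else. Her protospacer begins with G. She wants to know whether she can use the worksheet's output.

Clone the spacer as the worksheet gives it, confirming during routine sequencing that the vector contributes no additional base. Trouble arises when a protospacer starts with A, C or T and gains a G, reaching 21 nucleotides. With the short-lived dose that particles deliver, this can lower editing severalfold at some targets. Her protospacer already supplies the G that U6 prefers, so the worksheet adds nothing and the spacer remains a fully matched 20-mer. She needs no alternative spacer and can proceed to her usual dose series.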